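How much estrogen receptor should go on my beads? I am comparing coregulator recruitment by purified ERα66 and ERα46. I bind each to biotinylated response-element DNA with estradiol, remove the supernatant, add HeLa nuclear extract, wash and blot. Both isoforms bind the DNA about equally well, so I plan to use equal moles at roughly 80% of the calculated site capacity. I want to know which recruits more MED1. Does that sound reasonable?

Best answer: Let coactivator recovery choose the amount, separately for each isoform. Recovery can peak and then drop as receptor increases, and equally good DNA binders can peak several-fold apart. Your plan could make the better recruiter look worse.

Staying below capacity and removing the supernatant do not guarantee safety. Receptor can come off during incubation and might hold coactivators in solution. That mechanism is untested, and evidence for the drop is narrow, so check your own proteins.

Keep DNA, extract, estradiol, volume, timing and washes fixed. Take each isoform through the whole pulldown in twofold steps from about 0.06 to 4 µg, alongside receptor-free beads. Blot for a shared coactivator such as SRC-3, a second known coactivator, a common receptor epitope and a receptor-independent DNA binder as loading control.

Pick the lowest input giving near-maximal SRC-3 above background, extending the series if an endpoint wins. Confirm that the second coactivator recovers well there.

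Then compare MED1 at those inputs on one gel, in three independent pulldowns. Report absolute recovery and (MED1 − receptor-free signal) / retained receptor, and check neighboring doses.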